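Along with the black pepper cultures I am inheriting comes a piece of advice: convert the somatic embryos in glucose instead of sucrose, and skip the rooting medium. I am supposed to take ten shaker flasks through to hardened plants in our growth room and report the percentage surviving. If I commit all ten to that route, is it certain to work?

For Karimunda or Sreekara, I can rely on it. Their plantlets root weakly in 3% sucrose, and about half die during hardening despite a rooting passage, whereas 3% glucose builds thick, branched taproots and nearly all survive. In an unrelated cultivar it is unproven, but still my first choice.

I will maintain the stock on 1% sucrose, as 3% glucose supports hardly any multiplication. All ten conversion flasks get hormone-free liquid SH with 3% glucose, replaced at day 15, and their plantlets go directly into bag-covered pots at day 30.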